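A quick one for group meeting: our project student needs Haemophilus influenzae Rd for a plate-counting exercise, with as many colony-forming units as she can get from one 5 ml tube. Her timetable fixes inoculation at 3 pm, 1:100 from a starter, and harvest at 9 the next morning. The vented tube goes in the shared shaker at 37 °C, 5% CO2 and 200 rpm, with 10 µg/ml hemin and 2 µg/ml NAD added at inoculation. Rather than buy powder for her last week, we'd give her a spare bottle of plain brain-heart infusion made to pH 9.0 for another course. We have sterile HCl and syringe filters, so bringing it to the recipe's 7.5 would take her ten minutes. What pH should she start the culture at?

Our instinct is to adjust to 7.5, because a medium held at pH 9 would be hostile to Haemophilus. But we should ask whether this one will stay there. We have 5 ml shaking in a vented tube under 5% CO2, and alkaline broth absorbs that gas and converts its extra base into bicarbonate.

We can estimate where it settles. Typical values at 37 °C are 1.2 mM dissolved CO2 and an apparent pKa of 6.1. We don't know how much base went into the bottle, but assuming anything from 15 to 60 mM bicarbonate at equilibrium gives about pH 7.2 to 7.8. Across that fourfold range, the incubator brings us to a comfortable pH. Broth adjusted to 7.5 in air will also take up CO2, probably drifting toward 7 before the cells add their own acid.

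Could the inoculum suffer before the pH falls? That is the real risk, though a small shaken volume should leave the harshest range within an hour or so, and we can let that happen before adding cells. The same goes for NAD, which dislikes prolonged alkalinity, while hemin is more soluble in alkali. Would a lag cost us yield? A 1:100 inoculum needs about seven doublings to regain the starter's density, or roughly five hours at a typical 40 minutes each. We have eighteen.

So we will probably harvest well into stationary phase, and what counts is how many cells form and remain alive. Haemophilus makes acid from the broth's glucose and tends to lose viability after growth stops. The alkaline bottle gives us more buffering against that acid, and any delay shortens the time spent declining. Adding HCl would remove both advantages.

Let's use the pH 9.0 broth as it is, standing her vented tube in the CO2 shaker for an hour or two before she adds supplements and cells. We can be fairly confident it will grow well, and moderately confident it will give more colonies than the adjusted broth.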